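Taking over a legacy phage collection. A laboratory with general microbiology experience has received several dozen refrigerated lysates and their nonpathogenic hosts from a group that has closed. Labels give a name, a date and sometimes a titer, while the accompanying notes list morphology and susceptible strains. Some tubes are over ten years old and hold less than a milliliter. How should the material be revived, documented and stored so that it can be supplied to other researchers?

Revive the hosts first, then recover each phage from a few microliters, keeping the original tubes at 4 °C in the dark. Photograph the labels, scan the notes and assign permanent accession numbers. Streak each host to single colonies, confirm its identity by 16S sequencing, and freeze it at −80 °C in 15 to 20% glycerol. Give priority to unique phages and the oldest or smallest samples.

Dilute 10 µL of lysate into 90 µL of SM buffer, continue tenfold, and spot 5 to 10 µL onto a soft agar lawn of the recorded host. Include a few millimolar calcium and magnesium. Handle one phage at a time with filter tips and an uninfected control, because cross-contamination is the main danger. If nothing appears, plate a larger volume, try another listed host, or enrich 20 to 50 µL overnight in a young culture and plate the filtrate. Rinse dried tubes with buffer. DNA from an apparently dead lysate may still be worth sequencing.

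Purify through three single-plaque rounds, keeping different plaque types separately. Flood nearly confluent plates with about 5 mL of SM buffer, leave for a few hours, then centrifuge and filter at 0.22 µm, or 0.45 µm for large phages. Aim for at least 10⁹ PFU/mL. Avoid chloroform until tolerance is known, since it inactivates lipid-containing and filamentous phages.

Make a master stock and a separate distribution stock, always returning to the master to limit passages. Keep aliquots both at 4 °C and at −80 °C in 15 to 20% glycerol, test recovery after one thaw, and hold duplicates elsewhere. Retiter refrigerated stocks yearly.

Sequence each master if affordable, since this exposes duplicates, mixtures and mislabeling. Assemble de novo and check every viral contig, because two phages that look alike can occasionally stay together through plaque purification. Until then, list susceptible strains as the host range of the stock, with purity unconfirmed. Record provenance, host, growth conditions, passage history, dated titers and plaque photographs, distinguishing inherited claims from your own results. Before supplying a phage with its host and data sheet, confirm ownership, transfer agreements and shipping rules. Depositing the most valuable isolates with DSMZ or ATCC will protect them against another closure.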